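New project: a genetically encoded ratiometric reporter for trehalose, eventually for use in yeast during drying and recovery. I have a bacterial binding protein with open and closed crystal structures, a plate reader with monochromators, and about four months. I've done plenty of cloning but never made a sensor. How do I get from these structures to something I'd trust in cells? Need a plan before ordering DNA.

I'd build a small FRET library, screen it in bacterial lysates, and validate the best few in yeast. Four months is realistic for a characterised sensor and first cell tests.

Before ordering, choose your affinity. Stressed yeast can accumulate hundreds of millimolar trehalose, while these proteins often bind at micromolar levels or below, so you'll probably need to weaken binding greatly. Start with fluorophores on the termini, even if these barely move apart between your structures. FRET also responds to rotation, and bulky insertions in moving loops can disturb folding or closure. Terminal fusion won't suit every protein, so let the screen decide.

In month one, remove any signal peptide or lipid anchor and build His-tagged fusions with exchangeable cassettes for mTurquoise2 and mCitrine, which tolerates acid and chloride better than EYFP. Order each in native and four circularly permuted forms to vary its orientation. Build all 25 pairs, since the winners are hard to predict.

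In month two, screen desalted lysates with and without trehalose, exciting at 430 nm and recording spectra. Keep clones whose 475 and 530 nm peaks move oppositely, then try three, five and seven residues in each linker. Aim for a ratio change of at least 20% in either direction. If none gets there, overlay the structures on one lobe and insert one fluorophore into three or four exposed loops away from the pocket, on the lobe opposite the other fluorophore, with linkers of zero to four residues. A circularly permuted GFP insertion with a red reference is the alternative for larger signals, but needs more screening and is more pH sensitive.

In month three, mutate binding residues individually to alanine to make an affinity series and a nonbinding control. Titrate purified proteins, checking reversibility, glucose, maltose, sucrose, trehalose-6-phosphate, pH 5.5 to 7.5, salt and crowding. Order yeast-optimised genes from the start, with dissimilar codons for the two fluorophores to limit recombination.

In month four, compare wild type with tps1 deletion (grown on galactose) and nth1 deletion strains during heat shock and recovery, against an enzymatic trehalose assay. Drying itself changes pH, crowding and fluorescence, so begin with rehydrated cells, and trust only changes that the nonbinding control doesn't show.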